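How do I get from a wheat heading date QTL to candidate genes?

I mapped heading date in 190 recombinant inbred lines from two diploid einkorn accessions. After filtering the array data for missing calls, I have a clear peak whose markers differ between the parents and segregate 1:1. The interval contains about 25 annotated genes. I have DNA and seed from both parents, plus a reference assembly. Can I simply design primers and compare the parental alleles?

Yes. Clean markers need extra scrutiny in allopolyploids such as bread wheat, where a segment can be replaced by its counterpart from another subgenome and a probe may read that counterpart as an allele. Your einkorn is diploid, so it has no second subgenome to supply such a signal. Go ahead with the ordinary comparison.

1. Place the markers flanking the QTL support interval on the reference, and check that their genetic and physical orders agree. Use the whole interval, since the causal gene need not be the one closest to the peak.

2. Rank the genes by predicted function and by expression in leaves or shoot apices before heading. Relatives of known flowering regulators deserve an early look, but keep the others on the list.

3. Design primers for the exons, splice sites and promoters of your leading candidates. Search them against the assembly to make sure they are unique, because einkorn is rich in repeats. Overlapping products of about 600 to 800 bases suit Sanger sequencing.

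4. Amplify both parents, sequence in both directions and align the results. Note premature stops, frameshifts, splice changes, substitutions at conserved residues and insertions or deletions in regulatory regions.

5. Grow the parents together and compare candidate expression with biological replicates. Sample the same tissue at the same developmental stage and time of day, since many flowering genes follow a daily rhythm.

6. Turn promising variants into markers and score the population. Lines with crossovers inside the interval are the most useful, so measure their heading dates again with replication. If they are too few to narrow the region, screen more progeny for recombinants.

7. Test the surviving candidates with independent mutants or complementation.

Put most of your effort into the recombinants. The parents may differ in many of these genes, and tightly linked variants will all track heading date until a crossover separates them.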